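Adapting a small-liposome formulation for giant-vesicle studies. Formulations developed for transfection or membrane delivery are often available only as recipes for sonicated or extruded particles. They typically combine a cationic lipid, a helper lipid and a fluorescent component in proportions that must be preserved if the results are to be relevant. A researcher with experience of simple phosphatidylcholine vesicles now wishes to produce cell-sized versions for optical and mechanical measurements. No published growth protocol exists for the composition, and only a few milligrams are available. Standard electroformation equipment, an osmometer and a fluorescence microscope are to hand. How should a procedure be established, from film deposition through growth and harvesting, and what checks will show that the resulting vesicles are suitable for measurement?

I would keep the lipid ratios fixed and start with electroformation in sucrose, running DOPC alongside as a control. Each trial needs only 20 to 40 µg, so a few milligrams allows plenty of screening.

- Mix the lipids in chloroform at 1 mg/mL and store aliquots in glass under argon at −20 °C. Spread 10 to 20 µL over about 4 cm² of each ITO slide and dry under vacuum for one to two hours in the dark.
- Grow in 200 mM sucrose at 10 Hz and about 1 V RMS across a 2 mm gap for one to two hours. Room temperature suits most dioleoyl mixtures, whereas saturated lipids need about 10 °C above their transition. Vary film thickness first, then voltage and time.
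- For DOPE/DOTAP with about 5 mol% aromatic dye, grow near 3 °C for three hours on plasma-cleaned slides, stepping up the voltage between runs. The dye promotes connections between bilayers from about room temperature upward, which probably prevents swelling. For related mixtures, compare cold and room-temperature runs at identical settings.
- Harvest slowly with a cut tip and dilute about tenfold into glucose matched by osmometer. Use sealed chambers coated with PLL-PEG, since cationic vesicles burst on bare glass, and measure the same day.

If only the control grows, try swelling on dried PVA gel for 30 to 60 minutes. This also works better in saline, although residual polymer can alter mechanics. Gentle overnight hydration in sucrose avoids both polymer and field and suits charged lipids, but gives more multilamellar vesicles. DOPE-rich mixtures may not form stable giant bilayers, particularly in salt. As a last resort, replace the minimum DOPE with DOPC and report the change.

Before measuring, check the following:

- Vesicles should be free of inclusions and tubes, with uniform rims in the lowest intensity class, consistent with a single bilayer.
- They should retain sugar contrast or exclude a soluble dye throughout the experiment.
- Slightly deflated vesicles should fluctuate freely, and the DOPC control should give a bending rigidity near 20 kT.
- Results should agree across three preparations and ideally two growth methods, since vesicle composition can differ from the film's.

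Dye-rich DOPE/DOTAP vesicles can show brighter fluid domains and no visible fluctuations, so do not reject them for that alone. If the dye content is several mol%, measure mechanics in dim transmitted light, because photo-oxidation changes the membrane.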